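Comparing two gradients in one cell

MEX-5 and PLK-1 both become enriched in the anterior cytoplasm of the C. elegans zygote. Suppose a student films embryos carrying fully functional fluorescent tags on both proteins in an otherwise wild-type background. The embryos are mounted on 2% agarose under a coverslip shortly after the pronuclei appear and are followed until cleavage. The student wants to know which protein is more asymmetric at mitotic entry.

Stage at mounting deserves attention when polarity is genetically weakened, because such embryos can respond variably to compression while they are polarizing. In that case, only zygotes already at pronuclear migration or later when covered should be used. The student's embryos, however, have intact polarity machinery, which generally tolerates an agarose mount, and no mutant enters the comparison. The conventional procedure is appropriate, and the early-mounted embryos can all be analyzed.

Select the midplane image at nuclear envelope breakdown from each recording. Draw a broad stripe down the long axis, average across its width, and convert position to percent embryo length. For each channel, measure mean cytoplasmic intensity in fixed anterior and posterior windows, A and P, avoiding the centrosomes and chromosomes, where PLK-1 concentrates. Measure that channel's background, B, in untagged embryos, and calculate (A − B)/(P − B).

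Because both ratios come from the same cell, analyze them as pairs and report their mean difference with a confidence interval. The protein with the consistently larger ratio is the more asymmetric.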